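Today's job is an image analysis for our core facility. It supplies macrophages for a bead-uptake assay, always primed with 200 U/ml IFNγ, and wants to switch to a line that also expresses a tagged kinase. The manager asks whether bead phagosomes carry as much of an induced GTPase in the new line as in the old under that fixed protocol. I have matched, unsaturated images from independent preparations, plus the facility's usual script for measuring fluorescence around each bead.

The dose makes me pause, since abundant induced protein can conceal a kinase's ability to reduce loading. That matters when someone takes a negative result under strong priming to mean that the kinase has no effect at all. Such a claim would need IFNγ lowered to near threshold.

Here, though, the cells are always used at 200 U/ml, and the question concerns only that condition. A difference appearing at a much lower dose would not alter the manager's decision. I don't need a dilution series, and the script already measures amounts, so it will register a thinner coat.

I'll run it as usual, locating internalised beads without the GTPase channel and subtracting local background from each ring. For each preparation, I'll calculate 1 − (mean new-line intensity / mean old-line intensity), then put a confidence interval on that across preparations. If the interval lies within the facility's tolerance, I'll report that the lines load equivalently under the standard priming protocol, and state the dose.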